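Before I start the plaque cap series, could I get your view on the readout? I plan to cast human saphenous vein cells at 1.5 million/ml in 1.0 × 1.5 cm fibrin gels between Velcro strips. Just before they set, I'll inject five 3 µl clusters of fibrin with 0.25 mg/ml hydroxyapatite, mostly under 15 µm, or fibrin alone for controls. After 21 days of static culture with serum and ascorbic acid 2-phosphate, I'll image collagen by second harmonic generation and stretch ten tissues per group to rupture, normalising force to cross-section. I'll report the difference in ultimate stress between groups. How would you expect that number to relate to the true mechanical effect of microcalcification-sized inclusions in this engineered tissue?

The cells gradually compact the fibrin and replace it with collagen, which ends up carrying the load. Stiff particles embedded in that matrix concentrate stress around themselves and give tears somewhere to start. Your fibrin-only injections account for the disturbance of injecting.

Could the mineral instead weaken the tissue by harming the cells that make collagen? Fine calcium phosphate can be toxic when cells ingest a lot of it. But you're adding only 3.75 µg per tissue, in 15 µl of a gel that is probably several hundred microlitres. The particles are poorly soluble, trapped in fibrin and coated by serum proteins, and most cells will never touch one. To matter, they would have to leave collagen-poor patches after three weeks of cell growth. That seems unlikely, and your second harmonic images would reveal it.

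So I'd expect the difference to be a fair estimate of the inclusions' mechanical effect in this tissue, probably a lower ultimate stress with hydroxyapatite. Report it with its confidence interval, as planned for ten per group.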